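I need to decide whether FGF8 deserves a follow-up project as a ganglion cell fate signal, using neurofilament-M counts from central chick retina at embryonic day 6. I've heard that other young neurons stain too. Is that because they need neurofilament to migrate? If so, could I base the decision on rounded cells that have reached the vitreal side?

Neurofilament-M does label precursors of every neuronal class there at that age. A role in migration is only one possible explanation. Your filter fails regardless, since amacrine and horizontal precursors also move vitreally, so report those counts as mixed.

Try counting Islet1-positive, Prox1-negative cells instead, and discard choline acetyltransferase-positive amacrine cells. Compare that estimate with overall neuron production in samples matched for stage and position. If ganglion cells rise disproportionately, pursue the fate project. If both rise in step, pursue general neurogenesis, and if ganglion cells don't rise, shelve the fate project.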